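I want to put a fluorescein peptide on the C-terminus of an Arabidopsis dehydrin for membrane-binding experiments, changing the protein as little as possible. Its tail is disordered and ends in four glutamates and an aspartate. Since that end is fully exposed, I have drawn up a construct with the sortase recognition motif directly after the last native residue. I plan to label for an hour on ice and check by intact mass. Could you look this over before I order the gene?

Add one glycine between the native tail and the motif before you order. An acidic cluster just ahead of the motif can leave ligation slow and incomplete, however exposed the tail is. Keep the usual glycine after the motif too. A ten-residue glycine-serine spacer can shorten the reaction to roughly half an hour, but accept that larger change only if your dehydrin degrades quickly.

Change the incubation as well. With a single glycine, allow about four hours at room temperature, because an hour on ice will probably leave much of the protein unlabeled.

Pilot the reaction with 50 µM protein and 10 µM heptamutant sortase, sampling every 30 minutes. Use the fluorescein peptide at the concentration you can afford at full scale. My timings assume a 200-fold excess of triglycine and rest on narrow evidence, so yours may be longer.

From each deconvoluted spectrum, divide the product area by the summed areas of product, substrate and hydrolyzed protein, counting solvent adducts with their parents. Stop when product levels off, then check membrane binding against the native protein.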